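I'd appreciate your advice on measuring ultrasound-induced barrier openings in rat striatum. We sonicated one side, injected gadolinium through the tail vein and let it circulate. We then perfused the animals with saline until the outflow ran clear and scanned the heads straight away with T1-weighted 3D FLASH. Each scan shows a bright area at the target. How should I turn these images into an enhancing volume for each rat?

Thresholding the FLASH image against the untreated striatum is the usual first choice, and it suits your data. Apply one rule throughout, such as the untreated mean plus three standard deviations, review the borders, and sum the selected voxel volumes.

In living animals, circulating gadolinium lights up vessels that can pass for leakage, which favors T1-SPACE, a turbo spin echo that darkens moving blood. Experience with it is mixed, so test it before any live imaging. Your saline perfusion removed the vascular contrast, however, and nothing is flowing. Proceed with the scans you have.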